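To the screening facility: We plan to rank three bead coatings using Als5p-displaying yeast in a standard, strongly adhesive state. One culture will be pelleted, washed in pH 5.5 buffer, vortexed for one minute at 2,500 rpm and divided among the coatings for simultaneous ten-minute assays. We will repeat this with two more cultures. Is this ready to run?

Variation between cultures is the obvious concern, but each of yours supplies all three coatings, so it won't favour any one of them.

I also paused over the mechanical treatment just before the assay, since cells can respond to handling in ways that get recorded as their resting behaviour. With Als5p, even one spin and gentle resuspension can raise initial binding about 1.7-fold, probably by clustering the adhesin. Someone measuring adhesion as it is in culture would have to sample directly from buffered medium.

That error requires the result to be read as an undisturbed baseline, however. You want a standard activated state, and washing followed by timed vortexing is a reasonable way to produce it. Go ahead with the wash and the one-minute vortex as written.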